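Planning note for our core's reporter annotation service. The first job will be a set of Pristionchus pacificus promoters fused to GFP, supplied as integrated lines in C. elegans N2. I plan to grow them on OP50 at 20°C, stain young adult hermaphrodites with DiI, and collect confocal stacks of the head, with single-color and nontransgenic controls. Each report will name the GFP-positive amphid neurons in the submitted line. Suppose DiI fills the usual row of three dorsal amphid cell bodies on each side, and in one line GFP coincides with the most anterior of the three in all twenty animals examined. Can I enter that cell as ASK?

Let's start with which animal is under the objective. The promoters come from Pristionchus, but the lines are C. elegans N2, so we use C. elegans anatomy and dye filling. There, DiI labels six amphid pairs: ASK, ADL, ASI, AWB, ASH and ASJ. The three dorsal cell bodies run ASK, ADL and ASI from anterior to posterior, which makes our candidate ASK.

Could the foreign promoter upset that reading? It may well drive expression in different cells here than in Pristionchus, and dye filling differs somewhat between the species. That would matter if we were reporting the gene's native expression, but our report names the GFP-positive neurons in the submitted line. The promoter's origin doesn't change the identity of a host cell.

Next we ask whether we could have the wrong member of the row. If one cell failed to fill, we might mistake ADL for the front cell, but we have all three on each side. Cell bodies occasionally shift, and an integrated array could disturb development, yet the row looks normal and the result holds in all twenty animals. Sporadic displacement would not give us that consistency.

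Finally, could the overlap be optical? DiI leaking into the green channel should show up in the other filled neurons too, and our single-color controls test for it directly. The nontransgenic animals cover autofluorescence. An unfilled neighbor lying above or below ASK could mislead us in a flat projection, but we have confocal stacks, which resolve cell bodies of this size well enough to establish coincidence in depth.

None of these leaves an appreciable risk of misidentification. We can enter the cell as ASK in the submitted line and run the service as planned.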